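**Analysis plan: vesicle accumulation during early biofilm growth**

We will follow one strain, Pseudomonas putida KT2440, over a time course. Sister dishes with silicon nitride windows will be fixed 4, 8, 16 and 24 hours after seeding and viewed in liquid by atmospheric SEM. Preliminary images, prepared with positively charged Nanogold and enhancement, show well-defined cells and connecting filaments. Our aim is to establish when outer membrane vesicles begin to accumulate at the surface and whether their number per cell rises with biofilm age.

The preliminary images owe their contrast entirely to surface gold. This defines cells and filaments but leaves vesicles indistinct, probably through insufficient metal loading, so a real rise could appear late or flat. Only dishes given a subsequent membrane counterstain (modified NCMIR) will enter the analysis.

**Preparation.** Processing will take two days, using a fume hood and room temperature unless specified. Dishes will be fixed for 30 minutes (1% paraformaldehyde, 3.5% glutaraldehyde, 0.1 M phosphate, pH 7.4) and rinsed. They will receive 6 µM cationic 1.4 nm Nanogold for 20 minutes, then gold enhancement for 10 minutes. Three 3-minute distilled water washes will follow labeling, enhancement and each stain below.

**Counterstain.** After a rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4, dishes will spend 20 minutes in the same buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide. We will then apply, in order, filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% aqueous uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). No step will be omitted, since none has been shown to be dispensable.

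**Controls.** The method has only qualitative support in one species. We will therefore accept low counts only after confirming that purified vesicles are visible, comparing preparations with and without counterstain. Stained medium-only dishes will identify precipitates, and negative-stain TEM will verify budding.

**Outcomes.** Fields will be imaged in about 10 mg/mL glucose at 30 kV and up to about 20,000×. A scorer blind to sampling time will record vesicles per cell and per 100 µm². Both will be plotted against age, with independent cultures as replicates.

**Interpretation.** Counts will describe detectable vesicles retained within roughly 2–3 µm of the film. Any claim about total release will require separate supernatant measurements.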